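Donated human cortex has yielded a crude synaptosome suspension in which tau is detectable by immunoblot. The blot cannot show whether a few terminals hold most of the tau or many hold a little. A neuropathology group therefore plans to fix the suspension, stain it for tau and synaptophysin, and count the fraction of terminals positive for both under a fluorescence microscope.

Each imaged object combines the labels of everything stuck within it. If a fraction p of terminals contains tau, random clusters of n terminals score positive with probability 1 − (1 − p)ⁿ. Measuring p therefore requires single particles, and rejecting large clumps leaves doublets behind.

Formaldehyde raises n even with brief, chilled fixation and glycine, probably because its reversible reactions resist quenching. We need a crosslinker that can be stopped permanently. Treat the suspension in amine-free PBS with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes, followed by 50 mM glycine for 30 minutes at 4°C.

Pelleting and delays also raise n, so minimize both. Because synaptosomes carry negative charge, an hour on positively charged glass immobilizes them without centrifugation or chemical attachment.

Finally, n can exceed one before fixation. Combine separately dyed aliquots before processing and look for particles bearing both dyes before trusting tau colocalization. Support for EGS is qualitative and comes from mouse material, so also compare particle sizes with an equally loaded unfixed human sample.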